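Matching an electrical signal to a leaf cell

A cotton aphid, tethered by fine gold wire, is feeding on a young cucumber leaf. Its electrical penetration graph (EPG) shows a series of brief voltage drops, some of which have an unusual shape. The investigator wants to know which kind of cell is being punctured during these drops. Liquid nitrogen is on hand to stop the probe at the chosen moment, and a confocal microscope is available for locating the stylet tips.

Most people would aim the nitrogen at the aphid, expecting the fastest freeze. The stream, however, tends to sweep the insect away and drag out the stylets that mark the cell. Use the leaf as a shield by pouring on its other face.

Fix the attached leaf and the wire's contact to one rotatable holder. Let the aphid grip the upturned underside, turn it to hang below, and confirm the signal. When the chosen drop appears, pour on the upper surface while still recording, then immediately add powdered dry ice. Cut the leaf into 95% ethanol at −78.5 °C. After at least two days there and at least one at −20 °C, warm it slowly. Search every leaf, since the body usually snaps off and may leave embedded stylets. Dissect from above, stain and image.

Only one third to one half of attempts retain stylets, so ten samples require at least 20 to 30 freezes, plus spares for dissection. The benefit of shielding is known from experience with thin melon leaves and has not been measured.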